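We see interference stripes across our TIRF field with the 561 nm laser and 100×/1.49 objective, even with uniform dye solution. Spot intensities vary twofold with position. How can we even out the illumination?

Stripes in uniform dye are most likely interference from stray reflections or dust in the coherent laser path. The most effective general fix is to spin the beam around the objective's back focal plane, but try the cheap fixes first.

Image the dye while moving the stage, changing the TIRF angle slightly and, if possible, rotating the camera. Then work through these causes:

1. Reflections in the excitation optics give regular stripes that ignore stage movement and often shift with beam angle. Remove neutral density and cleanup filters one at a time, with the laser shuttered during changes. Tilt the culprit a few degrees or replace it with a wedged, antireflection-coated version.
2. Dust, oil bubbles or beam clipping give rings or curved bands. Clean the objective, apply fresh oil, and inspect the fiber coupling and apertures. Refocus the beam on the back focal plane, and back off the angle slightly if it clips the pupil edge.
3. The coverslip or chamber is scattering light if the pattern moves with the stage. Use a fresh, clean coverslip and image away from the edges.
4. Interference at the camera is less likely, but would stay fixed to the sensor when you rotate it and may persist under lamp illumination. Flat-field correction handles this.

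If stripes remain, use a two-axis galvo to scan a ring at constant TIRF angle, with a whole number of revolutions per exposure. A rotating diffuser or shaken multimode fiber also averages out fringes, but costs power and makes it harder to keep all the light beyond the critical angle.

Meanwhile, average about 50 images of a fluorescent supported bilayer at different positions, subtract the camera offset and normalize to a mean of one. Divide your offset-subtracted data by this map, recording it each session at the same angle. A bilayer beats dye solution because it reports excitation right at the surface. Correction won't equalize bleaching or signal-to-noise, so check that detection rates don't vary with position.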